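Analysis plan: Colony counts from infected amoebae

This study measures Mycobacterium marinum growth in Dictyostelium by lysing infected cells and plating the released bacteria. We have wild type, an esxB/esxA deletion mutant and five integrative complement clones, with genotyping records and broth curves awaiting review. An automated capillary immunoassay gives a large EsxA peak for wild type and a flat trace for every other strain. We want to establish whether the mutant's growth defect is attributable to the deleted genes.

Eligibility will not depend on an EsxA peak. We will exclude clones only for incorrect integration, insert mutations, a retained native locus or poor broth growth. A small amount of EsxA apparently supports intracellular growth, and an antibody that readily detects wild type may miss it. Expression in broth may also differ from that in amoebae. Demanding a peak could therefore eliminate every working control.

The three lowest-numbered eligible clones, or two if only two qualify, will be tested and reported. Our provisional prediction is growth near wild type.

To describe expression, we will probe lysates and filtrates for EsxA and EsxB, including long exposures beside the mutant. Dilutions of wild-type lysate will establish the detection limit. Any trace of EsxB will count as indirect support for EsxA production, since the genes are coexpressed.

Clones, mutant and wild type will be run together at 25°C in at least three independent infections. After confirming similar starting loads, we will divide each intracellular count by its initial value. The endpoint is fold change at 72 hours, from which we will calculate:

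Rescue = (complement − mutant)/(wild type − mutant).

Zero denotes no rescue and one denotes full rescue. We will calculate this within each experiment and report the mean, with uncertainty based on variation between experiments. A clone passes if it reproducibly outgrows the mutant and approaches wild type.

If rescue fails, we will examine the envelope lipid PDIM by thin-layer chromatography. Hemolysis is no substitute, because bacteria lacking PDIM can lyse red cells yet grow poorly in amoebae. Reduced but detectable EsxA secretion alone would be a weak explanation.

Support for our prediction is narrow, and the minimum EsxA requirement is unknown, so the counts will decide each case. Claims about secretion, hemolysis, vacuole damage or virulence in animals would require their own measurements.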